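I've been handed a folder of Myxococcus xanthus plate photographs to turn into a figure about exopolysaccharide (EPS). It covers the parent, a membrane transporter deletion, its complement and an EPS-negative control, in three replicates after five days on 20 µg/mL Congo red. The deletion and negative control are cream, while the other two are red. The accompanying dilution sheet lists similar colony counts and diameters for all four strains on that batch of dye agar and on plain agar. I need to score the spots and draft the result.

A pale membrane mutant makes me ask how well it grew. Congo red can inhibit strains with a weakened envelope at ordinary staining concentrations, and a thin spot offers little to stain. Rescue wouldn't settle that question, because putting the gene back would restore tolerance too.

The dilution sheet answers it, though. The deletion forms about as many colonies with dye as without, so its plating efficiency is near one, like the parent's. Its colonies also reach the same size. These are separate colonies on the same batch of agar, so a heavy inoculum isn't concealing losses. I have no reason to pursue toxicity or order an antibiotic panel, and I can read the color in the usual way.

Here is my plan for the figure.

1. I'll use the day-five photographs with matching lighting and exposure, and apply any image adjustment equally to all strains.

2. I'll hide the labels and score each spot as strongly, weakly or not visibly stained. Texture gets its own column so that it doesn't influence the color score.

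3. I'll restore the labels and compare strains within each replicate, using the parent and the EPS-negative strain as the two reference points.

4. I'll show one representative set with a scale bar, and give the dye concentration, incubation time and replicate number in the legend. I'll mention the existing growth data there too.

5. I'll keep the claim qualitative, since these photographs can't supply a percentage decrease in EPS or show which step of production is affected.

My draft reads: "The deletion reduced Congo red binding without affecting growth or plating efficiency, consistent with reduced EPS. Complementation restored staining."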